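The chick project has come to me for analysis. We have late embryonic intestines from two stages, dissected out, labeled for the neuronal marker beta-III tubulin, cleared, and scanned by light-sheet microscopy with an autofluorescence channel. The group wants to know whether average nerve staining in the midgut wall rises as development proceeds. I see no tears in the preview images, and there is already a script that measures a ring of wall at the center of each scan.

Before running any script, I need to rotate a 3D surface model of each whole gut and look for places where the outer muscle ends. That layer can pull away with the myenteric plexus and leave previews looking nearly normal. If one stage peels more readily, a central ring could turn handling damage into a developmental trend.

I will build the models from both channels using coded files, and check suspicious areas slice by slice. Only wall with both its myenteric and submucosal plexuses complete qualifies, and a gut with no such wall is out. Faint labeling under intact muscle stays in.

Then I will keep the tubulin channel visible and remove nerve trunks that I can follow in from the mesentery. An outline made on autofluorescence alone could keep them, and their brightness would raise the average. My readout will be summed original tubulin signal divided by retained volume, without mucosa or lumen, at matched positions.

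I am borrowing reasoning from neonatal mouse gut, where the biases remain unquantified, so I will also measure untrimmed regions and try slightly different boundaries.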